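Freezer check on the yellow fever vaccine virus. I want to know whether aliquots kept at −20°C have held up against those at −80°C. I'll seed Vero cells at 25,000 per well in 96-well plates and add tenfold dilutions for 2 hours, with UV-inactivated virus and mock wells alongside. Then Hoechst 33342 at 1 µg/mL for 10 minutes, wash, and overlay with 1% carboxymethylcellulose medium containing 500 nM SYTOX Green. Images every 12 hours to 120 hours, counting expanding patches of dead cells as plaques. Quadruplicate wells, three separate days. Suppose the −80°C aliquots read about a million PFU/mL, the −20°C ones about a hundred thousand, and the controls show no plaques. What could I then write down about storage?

Let's ask what a plaque assay relies on. It was developed for viruses that kill cells and spread locally through a susceptible monolayer, so that one infectious unit leaves one countable patch. Yellow fever vaccine virus in Vero cells fits: it is cytopathic, forms plaques over about five days, and is confined by carboxymethylcellulose. Watching patches expand also lets us count them before they merge, and the blank mock and UV wells argue against ordinary cell death or inoculum toxicity.

Our addition is the dyes, so could they suppress replication? Hoechst stays on nuclear DNA after its brief pulse, but this is an RNA virus replicating in the cytoplasm. SYTOX Green is largely excluded until a cell's membrane fails. Some dye or imaging stress could shift absolute counts, but both sets of aliquots get the same exposure. To create our result, it would have to suppress one set ten times more than the other, and we have no plausible reason for that.

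Does the difference make physical sense? An enveloped virus in frozen liquid commonly loses infectivity at −20°C, where concentrated, unfrozen solute pockets persist. A tenfold gap across three days is also well beyond the roughly twofold scatter we'd expect from titration.

So, for aliquots of the same stock, we can write that storage at −20°C left about tenfold less infectious virus than storage at −80°C, roughly 10⁵ versus 10⁶ PFU/mL by live-imaging plaque assay on Vero cells. We should record the duration and buffer, and keep stocks at −80°C. Saying that the −80°C aliquots lost nothing would require their starting titre.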